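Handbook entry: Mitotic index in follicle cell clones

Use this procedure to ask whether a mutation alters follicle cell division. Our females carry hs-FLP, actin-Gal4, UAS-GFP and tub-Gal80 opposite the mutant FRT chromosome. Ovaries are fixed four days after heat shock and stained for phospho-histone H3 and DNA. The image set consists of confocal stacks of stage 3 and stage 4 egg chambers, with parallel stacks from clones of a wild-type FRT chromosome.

1. Accept green cells as clone cells. Misleading GFP in cells retaining Gal80 is a concern with actin-Gal4 from stage 6 onward. These chambers are all younger, so no second genotype marker is needed.

2. Count green cells through each stack, using the DNA channel so that each is counted once.

3. Divide the number positive for phospho-histone H3 by that total to obtain the mitotic index.

4. Compare mutant and wild-type clones at each stage, treating females as replicates because chambers from one animal share its condition.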